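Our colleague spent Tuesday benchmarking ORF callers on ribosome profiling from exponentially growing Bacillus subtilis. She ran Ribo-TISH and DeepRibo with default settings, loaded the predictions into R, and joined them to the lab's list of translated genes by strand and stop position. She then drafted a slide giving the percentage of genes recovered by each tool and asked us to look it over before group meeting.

Joining on stop position is customary, but it gives a tiny in-frame fragment the same credit as a complete gene. Such fragments make up much of Ribo-TISH's bacterial output, so the slide may flatter it severalfold.

She should rescore, accepting a gene only when it and one same-strand prediction share at least 70% of each one's length. The stop match can stay as an additional frame check. The slide should also show results at 1% and 90%. Wherever recovery plunges as the requirement tightens, she should inspect the lost genes for shortened calls.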